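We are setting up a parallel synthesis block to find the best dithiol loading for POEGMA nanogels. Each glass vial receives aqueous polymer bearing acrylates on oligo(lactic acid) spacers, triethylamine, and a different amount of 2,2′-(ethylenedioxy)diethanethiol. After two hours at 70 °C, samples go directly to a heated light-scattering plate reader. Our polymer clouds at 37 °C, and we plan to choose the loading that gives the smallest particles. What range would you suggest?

Your dithiol starts in water, where it probably remains as the polymer collapses. Every vial could therefore contain small but uncrosslinked aggregates. Instead, premix each dithiol dose with polymer at 0.5 mg/mL and catalytic amine in THF, bracketing one thiol per acrylate. Immediately drip each mixture into three volumes of well-stirred water at 70 °C, and heat for two hours in vented vials under a hood. Support for these amounts is limited to one polymer, so choose loadings whose particles persist at 20 °C and shrink again when rewarmed.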